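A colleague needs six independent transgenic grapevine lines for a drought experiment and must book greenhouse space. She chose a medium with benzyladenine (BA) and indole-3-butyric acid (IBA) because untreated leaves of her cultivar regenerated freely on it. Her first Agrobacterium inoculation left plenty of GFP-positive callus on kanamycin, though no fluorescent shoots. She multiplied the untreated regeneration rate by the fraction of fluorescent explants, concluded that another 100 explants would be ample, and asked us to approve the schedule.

The booking should wait. Her calculation assumes that infected cells under selection regenerate like untreated tissue, and her shootless callus suggests otherwise. The yield on this medium could be near zero, even with more IBA. She first needs a medium that produces transgenic shoots, which may require a different auxin.

1. Retain the basal medium, explant type and infection conditions, provided necrosis is limited.
2. Compare IBA with indole-3-acetic acid (IAA), each at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, against BA at 1.5, 2.0, 2.5 and 3.0 mg/L. If leaves are scarce, center on 2.5 mg/L BA with 0.4 mg/L IAA and keep a small original-medium control. Include adjacent doses, since that optimum is tentative and may not suit her cultivar.
3. Assign about 3/p explants per treatment for a 95% chance of at least one shoot at rate p. At 2%, that means 150, divided among infection batches and four or more plates.
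4. Maintain each combination from preculture until shoots form. After co-cultivation, wash with timentin, then transfer fortnightly on 150 mg/L timentin and 50 mg/L kanamycin. Verify that selection suppresses uninoculated leaves.
5. Give two weeks of darkness and about four of light. Choose the medium with the most independent fluorescent shoots per inoculated explant.
6. Elongate stunted buds on the explant for about five weeks in darkness, then root under selection with 0.05 mg/L naphthaleneacetic acid. Most buds may be lost.
7. Count a line only after transgene PCR, a negative vir PCR and a Southern blot.

She can then divide six by her confirmed plants per explant. Even an optimistic 2% requires 300 explants to average six lines, and she would often fall short. She should add a generous margin and book space once shoots are rooting.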